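Living things can respond to the tools we measure them with, as two cases in today's reading show.

A slow calcium indicator, strongly expressed to reveal rare firing in the mouse dentate gyrus, makes those neurons more excitable, possibly by soaking up calcium. Weeks later the animals may have seizures.

Unlabelled metal, added to flush a tracer from bacteria, can slow the tracer's departure at doses that hinder growth, perhaps through inhibition or internal dilution. Both times, seeking a stronger signal distorts the process.

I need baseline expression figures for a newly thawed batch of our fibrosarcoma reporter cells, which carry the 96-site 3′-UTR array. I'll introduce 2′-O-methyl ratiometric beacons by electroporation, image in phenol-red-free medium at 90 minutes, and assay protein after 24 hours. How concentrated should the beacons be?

Again a detection reagent meets an active target in every sample, so its effects would hide inside the baseline. Beacon stands for indicator or chase, and expression for firing or export. Those two err in opposite directions, so I need the specific fact: here, 1.6 µM or more raises mRNA and protein by 24 hours, probably by prolonging transcript life. I'd mistake this batch for a high expresser.

Detection saturates sooner, near 0.4 µM. I'll verify that with a dose series against FISH. Because FISH would count surplus transcripts too, I'll separately check quantitative RT-PCR and flow cytometry against probe-free electroporated cells at both times. My working dose will be the lowest on the plateau with unchanged expression, presumably 0.4-0.8 µM.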